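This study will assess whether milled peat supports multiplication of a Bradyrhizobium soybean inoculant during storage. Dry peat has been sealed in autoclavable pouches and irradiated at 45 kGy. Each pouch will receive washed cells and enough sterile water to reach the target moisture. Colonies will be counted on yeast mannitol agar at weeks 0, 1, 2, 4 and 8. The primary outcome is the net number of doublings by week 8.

Colonies will be attributed to Bradyrhizobium only after regrowth of peat organisms has been excluded. Drying generally increases radiation tolerance, and survivors too scarce to detect initially could dominate after weeks in moist peat. How often this happens is uncertain, so every batch will be tested.

Before inoculation, samples will be wetted, incubated and plated at intervals. Any growth will lead to autoclaving of all pouches alike, followed by retesting.

Three pouches given only sterile water will then be stored and handled with the inoculated ones. They will be plated at every sampling through week 8, and the detection limit will be reported. Plates will be held for two weeks to reveal slow growers. Representatives of each colony type from inoculated pouches will be tested by strain-specific PCR.

Net doublings will be log2(fN/N0), where N is the total count, f is the confirmed fraction and N0 is the inoculant count at week 0, with both counts per gram of dry peat. If controls stay blank and all tested colonies match, totals will be used unadjusted.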